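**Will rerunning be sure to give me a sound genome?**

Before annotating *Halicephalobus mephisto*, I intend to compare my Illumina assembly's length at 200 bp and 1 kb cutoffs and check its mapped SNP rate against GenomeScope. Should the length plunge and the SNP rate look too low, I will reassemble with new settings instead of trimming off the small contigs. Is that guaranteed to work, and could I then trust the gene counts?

It is the right plan, and the check does identify shattered, expanded assemblies of this species. It does not guarantee that any particular rerun will succeed or that every gene count will be right.

When this genome shatters during assembly, you get about half as much sequence again as you should, largely in bits shorter than 1 kb, while parts of the real genome drop out. Trimming those bits takes genes with them, which is why you need to rebuild.

1. Make several assemblies. In Platanus 1.2.4, with starting k = 21 and u = 1, choose steps from 2 to 30, which give contiguous results where step 1 shatters. SOAPdenovo2 shatters at k = 23, 47 and 63, so switch programs if that is what you are using.
2. Measure each assembly's total at both of your cutoffs.
3. Align the reads with BWA-MEM, call SNPs with BCFtools, and calculate SNPs per base.
4. Compare that with GenomeScope's estimate from the unassembled reads. Discard candidates that both contract sharply and fall far short, and apply the same test to every rerun.

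Passing deals with the gross problem. Local errors can still make gene categories look enriched or depleted, even with an N50 around 70 kb. For families that matter to your conclusions, match their regions to a trusted reference at 98% identity, and try about 80% when looking for collapsed copies. Compare length, read depth and heterozygosity. A longer region with less depth and heterozygosity suggests expansion, and the opposite suggests collapse. The signals can disagree, and genes can be absent while depth and heterozygosity look ordinary, so confirm that the expected genes are present as well.

That regional test is unproven without a trusted reference, but this species has a PacBio-scaffolded one. Go ahead with your plan, annotate an assembly that passes, and verify your key families against that reference before reporting their counts.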